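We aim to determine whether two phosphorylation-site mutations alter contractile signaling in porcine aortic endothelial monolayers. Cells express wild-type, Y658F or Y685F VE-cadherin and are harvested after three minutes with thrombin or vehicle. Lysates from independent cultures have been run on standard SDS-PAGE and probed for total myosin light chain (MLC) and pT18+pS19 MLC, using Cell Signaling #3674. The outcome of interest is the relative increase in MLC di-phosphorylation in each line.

The substitutions are all in VE-cadherin, so the MLC being measured is native and retains both T18 and S19. Antibody #3674 misleads when MLC itself carries S19A, because that protein gives a blot band with only T18 phosphorylated. In native lysates from these cells, singly phosphorylated MLC mostly carries pS19, and the antibody recognizes the di-phosphorylated form. Conventional densitometry is therefore appropriate.

We will measure background-corrected bands within the linear detection range and divide each #3674 value by total MLC from the same lysate. For each line and experiment, the response will be the thrombin ratio minus the vehicle ratio. Each mutant's response will be compared with that of wild-type VE-cadherin on the same membrane.

Independent cultures will be the unit of replication, with experiment treated as a blocking factor and adjustment for the two comparisons. We will report baseline ratios, response differences and confidence intervals, and describe the findings as relative changes in MLC di-phosphorylation. No additional separation of phosphorylated forms is planned.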